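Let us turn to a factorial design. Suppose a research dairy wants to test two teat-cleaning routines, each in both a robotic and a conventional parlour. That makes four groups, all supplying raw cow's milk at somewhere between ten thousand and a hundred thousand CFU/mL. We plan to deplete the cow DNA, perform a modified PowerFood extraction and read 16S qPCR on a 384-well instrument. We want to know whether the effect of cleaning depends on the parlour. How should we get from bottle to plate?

Most of you would centrifuge, find a lump of casein and dissolve it quickly with a little EDTA. That costs you signal. In this milk and this workflow, putting ten times as much EDTA in before the spin moves Ct almost two cycles earlier. The choice is made during sample preparation, so it applies to four groups just as it does to two.

Here is the line to write down. To 45 mL of milk, add 3.0 mL of 0.5 M EDTA, pH 8.0, and 2.0 mL of TE, and mix. Calcium holds casein micelles together, and EDTA takes it away. The signal may improve because less casein is left to hinder proteinase K, or because the dose is bigger and the contact longer.

Now you spin, for 20 minutes at 13,000 × g and 4 °C. Take away the fat and resuspend the pellet in roughly 1 mL of supernatant. Spin for another minute at 16,000 × g, and remove liquid until 100 µL remains.

Next comes the cow DNA. Add 880 µL of quarter-strength Ringer's and 20 µL of proteinase K at 20 mg/mL, and allow 30 minutes at 55 °C and 350 rpm. After 5 minutes at 5,000 × g, throw out the supernatant and the host DNA released into it. Take up the pellet in 80 µL of water, 10 µL of 10X DNase buffer containing magnesium chloride and 10 µL of DNase I at 1 U/µL. Give that 20 minutes at 37 °C and 350 rpm, followed by 10 minutes at 85 °C to stop the enzyme. Expect about a tenth of the total DNA to remain, with a larger bacterial share.

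Finally, add lysozyme, mutanolysin and proteinase K, bead-beat and purify. For our dairy, write a single protocol for all four groups, with EDTA going into the whole milk as its first instruction.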